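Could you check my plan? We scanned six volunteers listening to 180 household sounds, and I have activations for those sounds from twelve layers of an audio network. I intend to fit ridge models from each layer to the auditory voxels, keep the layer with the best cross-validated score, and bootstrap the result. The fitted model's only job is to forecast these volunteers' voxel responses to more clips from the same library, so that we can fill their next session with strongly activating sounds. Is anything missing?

Your plan is sound. Extra care is needed when a winning layer is presented as a region's counterpart, because regression and representational similarity analysis can each reliably favor different layers, and bootstrapping one cannot expose that. You only want forecasts from the ridge model, so your purpose already fixes the metric. A different winner under similarity analysis would not change your choice. Select the layer and penalty within the training sounds, measure accuracy on untouched sounds, and bootstrap those for an interval. Then refit on everything and rank your clips.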